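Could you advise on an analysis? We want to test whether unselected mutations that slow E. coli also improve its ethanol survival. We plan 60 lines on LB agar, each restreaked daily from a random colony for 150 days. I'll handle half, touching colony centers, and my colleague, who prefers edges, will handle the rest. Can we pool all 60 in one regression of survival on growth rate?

Your two sets will be drawn from different parts of a structured population. Whenever kinds are sorted by position, the place you collect from determines what you find. In skinned red deer, one parasitic worm comes away with the hide while another mostly stays on the carcass, so two inspectors could describe the same animal quite differently.

You and your colleague would be those inspectors. A colony's starved center probably favors endurance, and its edge speed. Pooling could give you a convincing trade-off that reflects your picking habits, which you'd then attribute to unselected mutations. Adding an operator term wouldn't make either set unselected.

The picking site itself selects: center lines become slower and more ethanol tolerant than edge lines. Before starting, agree that you'll both take the isolated colony nearest a premarked spot, at the same age, and lift all of it, including the rim. Vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain, and streak promptly. Lines propagated that way can go into one regression.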